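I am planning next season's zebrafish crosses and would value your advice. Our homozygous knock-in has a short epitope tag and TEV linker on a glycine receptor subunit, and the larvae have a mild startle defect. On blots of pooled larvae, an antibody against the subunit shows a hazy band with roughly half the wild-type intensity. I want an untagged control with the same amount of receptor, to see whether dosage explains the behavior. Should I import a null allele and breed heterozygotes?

Matching a control to the untreated blot is the usual choice, but it assumes that tagged and native subunits give equal signal per molecule. A short tag can smear the band and make a normal dose look low, so you could spend months matching a deficit that does not exist.

Before ordering fish, lyse several independent pools per genotype, avoiding SDS, heat and cysteine-alkylating inhibitors. Incubate part of each with TEV and part without. Continue until the subunit loses its tag signal and becomes one band near wild type. Then denature, blot all four groups together, and probe the retained portion. Divide mean loading-normalized knock-in signal by the wild-type mean, with a confidence interval across pools, and check that TEV leaves wild type unaffected.

The cleaved ratio is the dose to match. If it is near one, investigate other explanations, including altered receptor function. If it stays near half, heterozygotes are reasonable, provided you measure their level too. Evidence for this artifact is limited to one protein, so confirm your answer by immunostaining.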